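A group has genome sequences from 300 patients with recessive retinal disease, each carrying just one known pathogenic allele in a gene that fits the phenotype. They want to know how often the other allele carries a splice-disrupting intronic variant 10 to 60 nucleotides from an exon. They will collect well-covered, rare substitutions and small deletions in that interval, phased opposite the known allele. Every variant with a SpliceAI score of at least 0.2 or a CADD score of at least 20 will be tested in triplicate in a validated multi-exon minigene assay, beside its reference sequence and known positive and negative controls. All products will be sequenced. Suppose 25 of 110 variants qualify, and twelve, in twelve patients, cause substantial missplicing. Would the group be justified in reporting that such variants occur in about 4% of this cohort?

Twelve out of 300 is 4%, and I have little reason to doubt the twelve. A minigene can missplice simply because it is an artificial construct, but each variant is compared with its own reference sequence in a validated assay, and sequencing identifies the products. Phasing rules out a variant merely riding along on the known pathogenic allele. Retinal cells may splice somewhat differently, though substantial missplicing in a multi-exon construct is reasonable evidence of disruption.

A frequency, however, also depends on the patients counted as negative. Of the 110 variants collected, 85 never reach the assay, and the calculation treats every one as harmless. Can two low scores bear that weight?

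Between 10 and 60 nucleotides from an exon, I doubt it. This interval contains most branchpoints, part of the polypyrimidine tract, and various enhancers and silencers. Their sequences are loosely defined, and SpliceAI is less sensitive here than at the canonical splice sites. A small deletion can also disrupt spacing without removing any obvious motif. CADD offers limited rescue, since it is a general measure of deleteriousness on which intronic variants seldom reach 20. The positive controls show that the assay detects missplicing, but cannot reveal what was excluded beforehand.

The excluded group is large enough to matter. If just one in ten disrupted splicing, each in a different patient, there would be eight or nine more cases, and the frequency would be nearly 7%. I cannot tell whether the real miss rate is that high, and finding twelve positives among 25 high scorers does not tell me either. I do know that the filter can only lower the count.

So I would not report that these variants occur in about 4% of the cohort. The data support at least 4%, with 85 candidates untested. Since the group wants the frequency itself, I would assay a random sample of about 40 of those candidates and add the estimated missed cases, with a confidence interval, before giving that figure.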